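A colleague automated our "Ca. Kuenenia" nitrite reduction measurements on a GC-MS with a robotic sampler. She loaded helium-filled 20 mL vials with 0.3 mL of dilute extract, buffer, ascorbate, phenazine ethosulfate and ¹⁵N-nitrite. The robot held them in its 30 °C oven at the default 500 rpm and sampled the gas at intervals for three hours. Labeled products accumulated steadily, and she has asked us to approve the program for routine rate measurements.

Switch the agitator off before adopting this program. Its default suits the equilibration of finished samples, but here it runs throughout an enzyme reaction. Shaking has been observed to depress nitrite reduction by these extracts, and a smooth product curve cannot reveal whether the whole slope is too low.

Keep the vial size and filling. Ample headspace improves activity, probably by taking up inhibitory NO, and such a shallow film should release that gas within minutes unaided. Use the oven as a dark, stationary incubator, with 20–40 µg protein/mL and injections spread over two to four hours. Calculate turnover from NO + 2 × N₂O + 2 × N₂, including dissolved gas, and check it against nitrite loss.

The existing rates cannot be rescued with a correction factor, because the effect rests on sparse evidence and its size is unknown. To see whether it matters on this instrument, run one extract with the agitator on and off, including replicates and enzyme-free blanks for both. Restore agitation only if it gives higher corrected rates.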